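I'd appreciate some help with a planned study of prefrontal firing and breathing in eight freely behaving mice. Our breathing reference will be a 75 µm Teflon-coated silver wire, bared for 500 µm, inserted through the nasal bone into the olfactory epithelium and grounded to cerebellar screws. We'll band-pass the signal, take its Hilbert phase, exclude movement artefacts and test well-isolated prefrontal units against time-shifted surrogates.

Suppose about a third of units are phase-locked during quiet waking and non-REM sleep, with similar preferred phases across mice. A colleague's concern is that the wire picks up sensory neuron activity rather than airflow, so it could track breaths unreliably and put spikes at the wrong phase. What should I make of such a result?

Let's put the timescales side by side. A resting mouse breathes roughly two to four times a second, giving us cycles of 250 to 500 milliseconds. The wire does record epithelial potentials, but airflow drives these on each inhalation, even without an added odour. Their lag is roughly tens of milliseconds. At 3 Hz, a fixed 50 millisecond lag rotates preferred phase by 54 degrees while leaving locking strength unchanged.

Could variable lag or adaptation spoil the tracking? Jitter of 20 milliseconds would weaken locking by only about 7%, and we'd need around 100 milliseconds to largely erase it. Responses may shrink or merge during fast sniffing, but quiet waking and non-REM sleep leave much more recovery time. Occasional missed breaths would blur locking, and would hardly create matching preferred phases across eight mice. Because we're testing well-isolated spikes, passive spread of the slow nasal potential is also an unlikely explanation.

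We should read the result as good evidence that about a third of the sampled prefrontal units are modulated in time with breathing. We report phases relative to the epithelial signal, with consistent polarity and zero-phase filtering. Simultaneous airflow calibration is needed only to assign exact timing relative to inhalation onset.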